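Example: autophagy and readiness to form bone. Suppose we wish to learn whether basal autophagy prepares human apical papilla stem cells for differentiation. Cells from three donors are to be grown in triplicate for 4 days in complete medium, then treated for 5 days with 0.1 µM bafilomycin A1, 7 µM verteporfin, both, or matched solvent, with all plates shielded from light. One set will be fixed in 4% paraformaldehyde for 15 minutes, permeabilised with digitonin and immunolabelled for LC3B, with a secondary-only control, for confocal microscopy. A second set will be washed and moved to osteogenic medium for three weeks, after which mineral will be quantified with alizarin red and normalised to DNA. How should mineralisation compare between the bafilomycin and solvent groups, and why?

Let's start with where 0.1 µM bafilomycin comes from. It is a standard dose for measuring autophagic flux over a few hours, often in robust immortalised lines. That use relies on cells surviving briefly without their vacuolar proton pumps. We are asking primary stem cells to manage for 120 hours, while also losing lysosomal digestion, normal receptor recycling and much of their iron supply. Even lower concentrations commonly arrest or kill cultured cells within a few days, so extensive loss is likely before osteogenic medium arrives.

Could mitochondrial damage confuse us too? Chloroquine accumulates as a weak base and acts differently, so we cannot simply transfer its side effects to bafilomycin. Mitochondria may well deteriorate over five days, but that would be part of the broader toxicity, and we need no separate structural effect to predict trouble.

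Would our readouts protect us? Surviving cells could show abundant LC3B puncta, apparently confirming the block, while the dead ones have washed away. Dividing alizarin red by DNA assumes that mineral scales with cell number, but mineralisation depends on a dense, healthy layer building matrix. Sparse survivors can make disproportionately little, and with almost no DNA the ratio becomes unstable. Shielding from light limits verteporfin phototoxicity but does nothing for this problem.

So we expect the solvent cultures to mineralise and the bafilomycin cultures to give little or no mineral, chiefly because most cells have died, detached or stopped growing. That would not show that basal autophagy prepares them for differentiation. We should first count viable cells across doses and times, trying pulses of a few hours or low nanomolar exposure, and confirm that flux is still inhibited. Then we should start differentiation at equal viable density and check any deficit with transient ATG5 or ATG7 knockdown.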